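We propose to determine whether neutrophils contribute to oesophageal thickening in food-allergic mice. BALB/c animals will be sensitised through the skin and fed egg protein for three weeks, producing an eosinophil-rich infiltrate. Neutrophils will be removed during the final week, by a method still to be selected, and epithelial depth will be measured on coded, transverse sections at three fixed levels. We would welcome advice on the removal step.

Reviewers will ask about biased measurement of an uneven tissue, but coded sections at fixed levels answer that.

My concern is that the obvious tool, anti-Ly6G (1A8), would let one marker decide which cells disappear, in a setting where its exclusivity hasn't been shown. Markers are often shared with things absent from the original tests, and whatever those contribute is assigned to the intended target. A dye that selects folded RNA in human cells, for instance, also lights up DNA in malaria parasites, making the RNA look more plentiful than it is.

Your infiltrate offers a large second population. If the antibody removes eosinophils too, a thinner epithelium could be presented as proof of neutrophil action when eosinophils were responsible.

We know that 1A8 is not reliably neutrophil-specific in type 2-inflamed lung, where eosinophils can express Ly6G and are probably depleted through it. Whether the oesophagus behaves likewise needs checking. Use 1A8, but first stain eosinophils from allergic animals that haven't received it, including a fluorescence-minus-one control. Count both populations in treated and isotype groups with gates that omit Ly6G. Budget for a separately controlled anti-CCR3 arm in case eosinophils drop, and verify that it matches or exceeds that drop while sparing neutrophils.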